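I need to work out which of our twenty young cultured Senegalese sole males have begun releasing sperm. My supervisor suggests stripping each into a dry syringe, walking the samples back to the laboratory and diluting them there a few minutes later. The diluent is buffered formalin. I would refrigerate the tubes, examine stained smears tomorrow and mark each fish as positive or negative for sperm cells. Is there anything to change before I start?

Cultured sole milt loses motility when it waits a few minutes in a dry syringe, which is why samples meant to swim are drawn straight into extender. Mine are going into formalin, though, and I am only asking whether sperm cells are present. Whether urine, seawater or dry handling causes that loss, a cell that has stopped swimming still shows up on a stained smear. I will collect into dry syringes, fix the samples at the bench and read the slides tomorrow, just as my supervisor suggests.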